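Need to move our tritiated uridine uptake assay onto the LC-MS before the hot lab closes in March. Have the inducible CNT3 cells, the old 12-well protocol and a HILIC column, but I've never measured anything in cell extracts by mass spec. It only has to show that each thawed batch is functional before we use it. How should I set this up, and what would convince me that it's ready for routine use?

Keep the 12-well protocol but substitute stable isotope labelled uridine, which avoids endogenous background.

- Incubate induced and uninduced triplicates with 10 µM substrate and 50 nM nitrobenzylthioinosine (an ENT1 blocker) in sodium buffer for about two minutes, checking linearity once.
- Compare this once with 10 µM dipyridamole and no inhibitor, each with substrate-free blanks, and keep the best induced/uninduced ratio. Dipyridamole can shrink it by raising the control signal, though labelled uridine may escape this.
- Wash three times ice-cold, extract in 300 µL of 80% acetonitrile containing a differently labelled uridine as internal standard, then spin.
- Inject 2 µL on the HILIC column with an acetonitrile and ammonium acetate gradient. Have your facility tune the transitions, and prepare standards in cell extract.

I'd call it ready when three separate runs agree with parallel tritium assays on pass or fail, with CVs below 20%, clean blanks and sodium-free wells near background. Set the pass threshold from those runs, perhaps fivefold induction, and do them well before March.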